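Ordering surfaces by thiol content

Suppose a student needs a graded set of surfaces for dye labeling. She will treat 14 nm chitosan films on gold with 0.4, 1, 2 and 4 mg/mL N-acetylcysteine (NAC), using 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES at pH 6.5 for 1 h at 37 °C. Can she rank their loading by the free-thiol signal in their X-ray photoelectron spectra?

She can. Sulfur becomes a misleading guide at higher concentrations: such films thin at 8–20 mg/mL NAC, and from 12 mg/mL they gain gold-bound sulfur, probably through partial coating loss. Her series stops at 4 mg/mL. In that range, this recipe gives neither sulfur on the metal nor a film thinner than buffer alone would leave.

She should integrate the 164–165 eV signal, omit any MES residue near 168 eV, and collect enough scans to resolve the weak peak. She can then average her replicates and order the films by free-thiol content.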